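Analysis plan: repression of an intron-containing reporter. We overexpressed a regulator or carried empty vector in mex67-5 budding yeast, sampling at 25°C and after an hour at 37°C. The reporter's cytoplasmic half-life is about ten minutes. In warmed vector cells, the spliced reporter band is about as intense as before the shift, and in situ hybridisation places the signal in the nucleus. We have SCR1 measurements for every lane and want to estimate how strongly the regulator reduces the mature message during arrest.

We will analyse the existing mex67-5 samples directly. An additional RRP6 deletion is useful when nuclear decay drains the blocked control and leaves no room to see repression. Here the control remains abundant and nuclear after about six cytoplasmic half-lives, so that strain is unnecessary. We will calculate 1 − S(regulator)/S(vector) from SCR1-normalised spliced bands at one hour and compare it with the 25°C value. Laboratories differ in what they see after export arrest, so we will check during quantification that each replicate's vector band lies comfortably within the measurable range.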